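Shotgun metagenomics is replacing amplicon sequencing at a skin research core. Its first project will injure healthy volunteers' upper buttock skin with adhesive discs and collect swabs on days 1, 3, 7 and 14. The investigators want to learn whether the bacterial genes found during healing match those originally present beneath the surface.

Any sequencer reads only the DNA supplied. Bacteria occupy mainly the outer skin, each disc removes some, and about 15 leave none detectable. A fresh wound's library will therefore contain mostly human and contaminant reads.

It follows that the reference must lie shallower than the injury. Sample individual patches at 0, 5 and 10 strips, treating 10 as deep. Because swabbing also removes bacteria, give every visit its own 15-strip wound on the opposite buttock. These counts have not held everywhere, so test your discs using 16S qPCR and blank swabs.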